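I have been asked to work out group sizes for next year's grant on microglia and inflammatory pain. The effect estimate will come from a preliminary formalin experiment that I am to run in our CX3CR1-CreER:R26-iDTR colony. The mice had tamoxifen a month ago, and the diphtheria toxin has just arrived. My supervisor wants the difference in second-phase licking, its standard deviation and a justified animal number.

Required numbers scale with the inverse square of the effect, so an inflated difference would leave the whole grant underpowered. What could inflate mine? A month's wait protects monocytes and skin macrophages, yet the toxin will still remove dorsal root ganglion macrophages. If I test the next morning, I will probably count their contribution to pain as microglial. I cannot correct afterwards for a bias nobody has measured.

I will therefore call the last toxin injection day 0 and give formalin on day 3, once the ganglia have refilled but before spinal microglia return.

I shouldn't trust such a sparsely supported window blindly. First I'll take about six mice each at baseline and days 2, 3 and 4, staining cord and ganglia for Iba1 and paw skin for F4/80. I want the earliest day with only the cord depleted.

My behavioural animals need those stains too, because an intact first phase would not prove selectivity. Once I have also checked rotarod performance and uninflamed thresholds against toxin-treated controls, I can use the difference in my calculation.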